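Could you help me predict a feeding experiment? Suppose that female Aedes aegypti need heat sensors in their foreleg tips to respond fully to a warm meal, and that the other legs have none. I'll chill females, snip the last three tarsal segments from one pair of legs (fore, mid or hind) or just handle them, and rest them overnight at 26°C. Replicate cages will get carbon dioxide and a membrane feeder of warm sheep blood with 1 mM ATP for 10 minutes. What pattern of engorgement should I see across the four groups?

A membrane feeder scores the end of a sequence. Carbon dioxide activates the females, warmth draws them to the membrane and encourages probing, and ATP tasted in the blood promotes engorgement. Weakening heat detection should therefore reduce the fraction that start feeding within ten minutes, while those that do start can still fill up.

Could losing leg tips simply make a mosquito worse at landing or feeding? To mimic your effect, that handicap would have to be large and specific to the forelegs. Females can stand and feed on shortened legs, they have had a night to recover, and your midleg and hindleg groups carry the same wounds, so a general cost of injury would show up there too.

On your supposition, expect clearly lower engorgement in the foreleg group, with the midleg and hindleg groups similar to each other and at or slightly below the handled controls. Some foreleg-clipped females should still feed, because their antennal heat sensors and their responses to carbon dioxide and ATP remain intact.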